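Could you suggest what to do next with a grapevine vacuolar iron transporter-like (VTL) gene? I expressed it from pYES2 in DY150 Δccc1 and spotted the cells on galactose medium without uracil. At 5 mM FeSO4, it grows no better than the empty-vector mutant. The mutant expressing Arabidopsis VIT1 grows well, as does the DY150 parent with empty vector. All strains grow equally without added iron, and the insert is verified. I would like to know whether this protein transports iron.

The detail that matters is that your mutant is in DY150. A VTL negative needs repeating in another host when it comes from BY4741, which can hide rescue that DY150 reveals. You already have the recommended background, with matching controls that behave properly, so go ahead with ordinary troubleshooting in the strains you have.

1. Lower the iron. Prepare synthetic galactose plates lacking uracil with, for example, 0, 1, 2, 3, 4 and 5 mM added FeSO4. A weak transporter may protect cells only under a milder challenge.
2. Spot fivefold dilutions from cultures adjusted to the same density, keeping your three controls on every plate. Add a VTL known to complement if you can get one, since VIT1 does not prove that weaker activity is detectable.
3. Read the plates on which the empty-vector mutant is clearly inhibited and the positive controls grow. Compare your candidate with that mutant. A reproducible improvement counts even if it is well below wild type.
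4. Check that the protein accumulates after galactose induction, using an immunoblot with a suitable antibody or a tagged version. If it is absent, the growth test says little about its function.
5. Check its location with a fluorescent fusion and a vacuolar membrane stain such as FM4-64. Retention in the endoplasmic reticulum could explain the failure, although a tag can itself disturb targeting.

If rescue appears, it supports removal of iron from the cytosol. Growth alone will not tell you whether the iron enters the vacuole or leaves the cell, which other metals are carried, or where the protein sits in grapevine.

If nothing appears, report that the gene did not complement DY150 Δccc1 over the range tested, together with your expression and localisation findings. That is a sound negative for this assay, although the protein could still transport iron in the plant.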